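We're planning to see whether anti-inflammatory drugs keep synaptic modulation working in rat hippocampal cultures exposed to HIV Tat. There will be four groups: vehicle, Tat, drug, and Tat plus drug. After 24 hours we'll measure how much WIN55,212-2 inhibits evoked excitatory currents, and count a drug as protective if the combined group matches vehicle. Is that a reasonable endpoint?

That endpoint could pass a useless drug. In such cultures, one or more forms of Tat weaken CB1 responses to 2-AG and THC while leaving the WIN55,212-2 curve normal. Reports vary from lab to lab, so first confirm a deficit in your own Tat-only group. Then, in all four groups, run 2-AG curves at 0.5 Hz, reaching below 0.4 and above 1.6 µM, since a saturating dose can miss the shift. Also test 0.1–1 µM THC at 0.1 Hz. Count a drug as protective only if it keeps both responses at control levels despite Tat.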